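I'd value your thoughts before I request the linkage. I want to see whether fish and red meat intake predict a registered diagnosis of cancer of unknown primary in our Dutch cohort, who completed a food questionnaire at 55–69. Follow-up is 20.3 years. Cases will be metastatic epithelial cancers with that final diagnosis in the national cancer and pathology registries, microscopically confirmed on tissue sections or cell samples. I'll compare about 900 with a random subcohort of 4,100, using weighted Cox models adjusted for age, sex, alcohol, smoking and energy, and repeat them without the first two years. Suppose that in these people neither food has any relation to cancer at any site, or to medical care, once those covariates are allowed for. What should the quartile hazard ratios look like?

My first thought is about the cell samples. Tumour classification was developed largely on tissue sections, and relies on preserved architecture and enough material for a panel of stains. Cytology can establish carcinoma but often offers less of both, and may be chosen for frail patients who get a shorter search for the primary. Some of your cases would therefore have been assigned a site after fuller investigation.

To move a hazard ratio, though, that misclassification must be connected to diet. Either the misassigned cancers must depend on fish or red meat, or the thoroughness of investigation must. Your supposition excludes both. Even a large share of cytology cases would change what the diagnosis means without changing the ratios, and removing them would mainly cost precision.

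I also wonder about deaths from other causes over twenty years in people this old. If diet affects cardiovascular mortality, it changes how long people remain at risk. Cox models compare those still at risk, however, so this could alter cumulative incidence without altering the cause-specific hazard. Selective survival through some shared, unmeasured susceptibility is conceivable, but would need to be strong to show.

I expect the quartile hazard ratios to scatter around 1.0 for both foods, with no real trend. With about 225 cases and 1,000 subcohort members per quartile, I roughly estimate 95% intervals of 0.8 to 1.25 around a null estimate, so an isolated 1.15 would be unremarkable. Omitting the first two years should change little. I would request the linkage as planned.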